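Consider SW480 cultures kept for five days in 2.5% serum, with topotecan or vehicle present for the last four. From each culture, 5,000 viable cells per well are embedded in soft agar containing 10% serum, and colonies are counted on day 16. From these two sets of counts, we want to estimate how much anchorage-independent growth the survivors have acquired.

A well's expected count is N × E, where N is viable cells plated and E is their probability of founding a colony. We therefore estimate E as colonies divided by N.

Cells carry their history into the gel. Low-serum preculture can push E near zero despite full serum in the agar, so E must be indexed by both treatment and earlier serum.

Call the treated and untreated efficiencies T and U. The measured difference expands as follows:

T(low) − U(low) = [T(low) − U(full)] + [U(full) − U(low)]

The first bracket is growth beyond the line's ordinary ability. The second is suppression of the baseline. A large difference could come entirely from the second, and only untreated cells grown in 10% serum from seeding can separate them.

Add that arm, and preferably a treated one, giving T(full) − U(full). Report differences within each serum level, since ratios become unstable as U approaches zero. Increases at both levels support a broader gain.

Suppression is not established across lines. If a pilot shows that the second bracket is about zero, the original pair suffices.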